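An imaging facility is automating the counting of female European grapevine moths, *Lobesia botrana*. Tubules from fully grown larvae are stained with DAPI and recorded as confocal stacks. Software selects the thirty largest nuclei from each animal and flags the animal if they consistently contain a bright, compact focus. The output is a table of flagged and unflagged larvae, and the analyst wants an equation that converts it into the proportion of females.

First measure how often the software flags known females of this same instar. Sex reference larvae by their gonads, process them blind, and call the flagged fraction of females s.

The need for s follows from what makes the focus. It is condensed W chromatin, so detection requires both a W chromosome and compact packing. In this moth, the body is distinct in third instars but tiny or absent in the largest fifth-instar nuclei, precisely those the software selects. Better optics cannot reveal a body that is not there.

Among N larvae with female fraction p, there are N × p females. If known males are never flagged, the expected flagged count is F = N × p × s. Rearranging gives the estimate:

**p = F/(N × s)**

Using F/N silently assumes that s equals 1. If s were one half, you would report half the females. No established value exists, and a small s makes the estimate unstable.

The equation cannot sex an unflagged individual. For that, inspect its gonads, or sample third instars with matching controls.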